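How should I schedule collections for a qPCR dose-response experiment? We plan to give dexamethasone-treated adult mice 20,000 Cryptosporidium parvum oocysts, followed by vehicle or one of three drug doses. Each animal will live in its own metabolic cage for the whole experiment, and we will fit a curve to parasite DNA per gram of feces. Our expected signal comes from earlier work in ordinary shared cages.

Fecal parasite DNA comes from the infection each mouse sustains, and solitary housing can weaken that infection, cutting output severalfold to tens of times. Even sensitive qPCR cannot restore the lost range at the top of your curve. Keep mice in fours, randomize doses by cage, and include cage as a random effect. On each collection day, put each marked mouse in a clean beaker for about ten minutes, then return it. Evidence on the effect's size is thin, so confirm your vehicle signal in a pilot housed this way.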